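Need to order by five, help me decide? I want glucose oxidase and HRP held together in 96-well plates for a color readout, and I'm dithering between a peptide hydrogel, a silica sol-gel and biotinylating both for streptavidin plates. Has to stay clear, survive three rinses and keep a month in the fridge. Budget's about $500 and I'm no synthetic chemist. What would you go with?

Go with streptavidin plates, and buy both enzymes already biotinylated. The wells stay clear, the binding easily survives three rinses and there's no chemistry to do.

1. Order clear, preblocked, high-capacity strip plates, biotinylated glucose oxidase, biotinylated HRP, ABTS and trehalose. Small packs may just fit $500, so check the total. Avoid ready-made substrates containing peroxide, which give color without glucose.
2. Premix the enzymes at about 2 µg/mL total in PBS with 0.1% BSA, so neither takes all the sites first. Try oxidase to HRP mass ratios of 3:1 and 10:1.
3. Incubate 100 µL per well for an hour and rinse three times. Keep azide out, as it inhibits HRP.
4. Read at 405 to 420 nm with 1 mM ABTS near pH 6. Make the glucose stock the day before so its anomers equilibrate.
5. For storage, soak wells in 5% trehalose with 1% BSA, drain, dry and refrigerate sealed with desiccant. The month is the least certain part, so test a strip weekly.

If either conjugate is out of stock, order plain enzyme, sulfo-NHS-biotin and desalting columns, which adds an easy afternoon. Sol-gel is better only if you need much more enzyme per well, and it can crack. I'd skip the hydrogel, which tends to leak enzyme and wash away.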